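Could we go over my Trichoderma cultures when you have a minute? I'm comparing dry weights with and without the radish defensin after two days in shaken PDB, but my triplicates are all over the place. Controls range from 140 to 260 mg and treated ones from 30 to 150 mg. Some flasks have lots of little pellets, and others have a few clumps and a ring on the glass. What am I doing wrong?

Your main problem is probably uneven growth form. A few big clumps grow much more slowly than many small pellets, and the ring is biomass that escapes both the defensin and your filter. Since the controls vary almost twofold, I'd fix the cultures before reading anything into the treatment.

- Start with the inoculum, the likeliest cause. Harvest conidia from plates of the same age, about seven days, in 0.01% Tween 80, filter through Miracloth, and count them. Inoculate one batch of PDB at 10^6 per mL and keep swirling as you dispense it, because sparse or clumped spores give a few large pellets.
- Make the shaking uniform. Use identical flasks with 50 mL in 250 mL at 180 to 200 rpm, and randomise their positions. Siliconising the glass reduces rings. Baffles can break up clumps, but may splash more spores onto the wall.
- Add the defensin after germination, at roughly 12 to 16 hours. Dosing spores turns small differences in lag into large differences in weight, which could explain the wider treated spread. Split one germling culture among all the flasks, harvest a portion for starting weight, and collect the rest 12 to 24 hours later, before controls plateau. You may need a higher dose. Stick to one batch of PDB, since cations weaken radish defensins.
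- Harvest everything, including the ring, onto predried, preweighed filters. Rinse well with water, dry at 60 to 70 °C to constant weight, and cool in a desiccator.

Before spending more defensin, run five untreated flasks this way and photograph them at harvest. A coefficient of variation around 10 to 15% is workable. If they look alike but the weights still scatter, check your washing and drying.

If clumping persists, or you only need to show inhibition, switch to a 96-well assay with about 2 × 10^4 spores per mL in half-strength PDB, read at 595 nm. You'll get a full dose response from far less protein.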